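Equal binding to normal hamster cells and mutants lacking the sugar heparan sulfate seems to show that the sugar is irrelevant. Yet sugar-making cells, of unknown origin, can overrun the mutant stock within weeks, leaving two cultures that are much alike.

Bacteria can mislead too. Repressing a gene needed to use their only food can slow them less when begun at inoculation than when begun later, possibly because weakly repressed cells take over. In each case, the population assayed may differ from the one intended.

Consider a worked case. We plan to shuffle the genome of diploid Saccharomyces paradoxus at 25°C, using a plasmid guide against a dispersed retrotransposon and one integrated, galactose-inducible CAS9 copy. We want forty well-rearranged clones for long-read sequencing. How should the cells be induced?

A harmful treatment that depends on a losable part favours cells without that part. Here CAS9-free cells could inherit the culture, making long induction wasteful.

That happens in diploid baker's yeast, with a twist that neither parallel predicts. Survivors of days of cutting mostly lack CAS9, yet average about three alterations, probably because cutting causes the loss. A pulse gives the same yield with nearly a thousandfold better survival.

For S. paradoxus this remains a suspicion. Pilot two to four hours of galactose followed by glucose alongside continuous induction. Count survivors, remove the guide plasmid, genotype CAS9, and sequence clones whether or not they retain it. Choose the pulse unless longer exposure clearly adds alterations.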